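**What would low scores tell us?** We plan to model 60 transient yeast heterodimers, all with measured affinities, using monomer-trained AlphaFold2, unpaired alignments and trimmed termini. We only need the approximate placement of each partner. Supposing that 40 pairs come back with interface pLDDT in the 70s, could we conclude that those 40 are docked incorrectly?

**Best answer.** You would be letting a predictor mark its own work, on a test where nearly right counts as a pass. Self-assessment can pick out excellent answers while giving similar marks to passable and wrong ones. Measuring something that the wrong answers lack may divide them better.

Here the passable answers are medium-accuracy poses, and some could be among your 40, so you would overstate the failure rate. Wrong poses from this network often have chains that barely touch, which is probably why interface energy can separate them from near-native ones better than confidence does. Interface pLDDT is hardly better than pTM for this, and comes close to energy only in recognising high-accuracy models.

Run Rosetta FastRelax on all 60, with backbone and side chains constrained to their starting coordinates and ramping off. Then get cross-interface energies from InterfaceAnalyzer with REF15. Results differ between labs, so compare both scores on similar solved complexes. If energy holds up, treat about −16 units or lower as probably correct, even where confidence is middling.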